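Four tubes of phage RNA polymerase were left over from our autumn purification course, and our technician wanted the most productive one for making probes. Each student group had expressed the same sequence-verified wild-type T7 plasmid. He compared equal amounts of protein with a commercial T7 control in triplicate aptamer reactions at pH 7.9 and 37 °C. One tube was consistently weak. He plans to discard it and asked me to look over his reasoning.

Different phage polymerases can have different pH optima, and some mined from genomes peak sharply near 6.5. Standard buffer can then understate their output severalfold, which is why unfamiliar candidates need a reaction at 6.5 before rejection. These tubes, however, all contain wild-type T7, and pH 7.9 suits that enzyme. The weak signal therefore points to a poorer preparation, and his comparison stands. He should subtract the blank, divide each mean by the commercial control's, discard the weak tube and use the strongest after checking its RNA on a gel.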